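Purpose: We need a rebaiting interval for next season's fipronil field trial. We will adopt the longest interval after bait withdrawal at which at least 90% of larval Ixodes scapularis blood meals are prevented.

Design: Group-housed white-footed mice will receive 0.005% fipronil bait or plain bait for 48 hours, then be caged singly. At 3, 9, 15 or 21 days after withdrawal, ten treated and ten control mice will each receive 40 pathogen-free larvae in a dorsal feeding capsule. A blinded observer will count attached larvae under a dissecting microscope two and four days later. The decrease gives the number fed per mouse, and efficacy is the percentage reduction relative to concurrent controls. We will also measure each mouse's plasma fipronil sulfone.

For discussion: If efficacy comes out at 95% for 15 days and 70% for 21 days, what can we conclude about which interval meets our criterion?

Our criterion concerns blood meals, but what we count is larvae that stop being attached between days two and four. On control mice those should be roughly the same thing, because healthy larvae engorge and drop off at about that time. On treated mice, a larva could also disappear from the count because fipronil killed it before it fed. We would then score a prevented meal as a completed one and underestimate efficacy.

The error could run the other way too. A larva slowed by a low dose might still be attached on day four and finish later, so we would count its meal as prevented. Larvae killed before day two cause no such trouble, since they never enter the subtraction. As drug levels fall, though, we expect slower killing, which makes the ambiguity most worrying at the late intervals we are choosing between.

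Other explanations concern us less. The capsules largely exclude losses to grooming, and concurrent controls account for ordinary attachment failure. Group feeding could give uneven doses, but plasma fipronil sulfone will reveal that. Neither the plasma values nor blinding, however, can tell us whether a detached larva had fed.

Suppose controls lose 30 attached larvae each. An efficacy of 70% means treated mice lose nine, and if six of those died unfed, true efficacy would be 90% and 21 days would qualify. At 15 days, 95% means a loss of one or two per mouse, and just two more finishing late would take us below the threshold. We cannot say how large either error would be, but we are confident that these counts cannot resolve them.

Those results would therefore establish neither that 15 days passes nor that 21 days fails. Before running the study, we should change the endpoint to engorged larvae recovered from each capsule, scoring dead unfed larvae separately and collecting until all have detached or died. We can then adopt the longest interval that reduces completed meals by at least 90%.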